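Whatever we add to observe a living process may also alter it.

Zebrafish embryos are held still for imaging with the anaesthetic tricaine. Given during mild heating, it abolishes the response of an hspb11 heat shock reporter, probably because that response depends on the muscle activity that warming provokes.

Slow calcium indicators reveal when neurons fire. Strongly expressed in the mouse dentate gyrus, they make those neurons more excitable and can cause seizures. Observation can therefore push a result in either direction.

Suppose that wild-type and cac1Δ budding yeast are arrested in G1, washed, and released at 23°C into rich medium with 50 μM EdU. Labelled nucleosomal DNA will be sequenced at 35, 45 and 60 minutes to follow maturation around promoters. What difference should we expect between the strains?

Again, an aid to observation is present while the process runs.

| Addition | Process exposed |
|---|---|
| Tricaine | Reporter induction |
| Calcium indicator | Neuronal firing |
| EdU | Replication and chromatin assembly |

The mutant may well lag, inviting the false conclusion that it normally replicates slowly. That direction comes from limited yeast evidence, and the mechanism is unknown.

EdU tolerated by wild type can switch on the checkpoint and severely slow S phase in cac1Δ, whose timing is otherwise roughly normal. For a fair comparison, grow both strains in heavy-isotope medium, transfer to light medium during arrest, and release without EdU. Separate the nucleosomal DNA in CsCl, then compare replicated heavy-light with unreplicated heavy-heavy fractions.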